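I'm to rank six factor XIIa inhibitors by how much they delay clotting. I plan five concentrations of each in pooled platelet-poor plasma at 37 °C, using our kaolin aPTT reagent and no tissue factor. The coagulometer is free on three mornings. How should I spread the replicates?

Before scheduling, I notice that I'm leaving out a natural trigger. A component can seem dispensable when a test never makes it work, and replicates won't repair that.

This can happen in short arterial-shear perfusions of whole blood. Collagen alone makes little fibrin, and blocking factor XIIa can remove more when tissue factor is coated on too. Labs differ on that, so anyone perfusing should check both surfaces.

But the trouble needs an underused pathway, and my reagent contains kaolin. It activates factor XII strongly, and the clotting time depends on that activation. My inhibitors will have plenty to inhibit.

So tissue factor stays out. Each morning I'll thaw fresh aliquots and run all six compounds in duplicate, in shuffled order, with vehicle at the start and end. I'll rank them by prolongation over that morning's vehicle, treating mornings as the replicates.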